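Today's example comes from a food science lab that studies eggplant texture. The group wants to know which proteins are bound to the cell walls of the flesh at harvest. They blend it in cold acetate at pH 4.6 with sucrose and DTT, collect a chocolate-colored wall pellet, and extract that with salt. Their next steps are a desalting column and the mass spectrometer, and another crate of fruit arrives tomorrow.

Notice that pale flesh became a dark pellet in acid, with DTT already present. That tells you phenolics are oxidizing, and the products can latch onto the proteins you hope to identify. You might trust the column to clean things up, but gel filtration does not take that color away. Nor would a total phenolics assay settle much, since plants with similar totals can behave very differently.

So change what tomorrow's fruit is blended in. DTT needs to lose a proton to react, and at this pH hardly any of it has. The phosphine reductant TCEP still functions. Before you cut anything, give the buffer 10 mM TCEP, 20 mM DTT, protease inhibitors and around 1% PVPP to bind phenolics. Titrate back to 4.6, because TCEP hydrochloride is strongly acidic. Then blend straight away in the cold.

I am borrowing this from Marchantia, and even there the best dose is unknown. Split one fruit between the old and new buffers, and look for lighter color and well-defined SDS-PAGE bands. Repeat that before using the whole crate.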